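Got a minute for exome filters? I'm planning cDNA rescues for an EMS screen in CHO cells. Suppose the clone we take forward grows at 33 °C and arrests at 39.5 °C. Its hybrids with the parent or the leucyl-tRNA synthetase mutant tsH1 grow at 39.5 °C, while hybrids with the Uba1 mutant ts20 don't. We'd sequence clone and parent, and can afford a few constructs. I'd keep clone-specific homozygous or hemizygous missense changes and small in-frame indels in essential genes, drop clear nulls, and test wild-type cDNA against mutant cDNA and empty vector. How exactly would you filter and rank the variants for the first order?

The hybrids tell me more than a generic filter will. Growth with the parent makes the defect recessive, and growth with tsH1 shows that the clone can complement another temperature-sensitive line. Failure with ts20 therefore points to Uba1.

Could the hybrids mislead me? Neighbouring cells might share nutrients and soften a leucyl-tRNA synthetase defect, but that would not explain the specific failure with ts20. Dominance is ruled out by the parental hybrid. Noncomplementation between different ubiquitin pathway genes is possible but much less likely than allelism, assuming the ts20 hybrids grow at 33 °C.

Would the proposed filter lose the allele? Uba1 is essential and the clone grows when cool, so I expect a missense change or small in-frame indel. The gene is X-linked, and a single functional copy is plausible in CHO. However, functional hemizygosity needn't look hemizygous in DNA. A silent second copy, or a null opposite the temperature-sensitive allele, would leave the causal change looking heterozygous. Reading one locus in full costs almost nothing.

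So I would subtract parental variants, require good read support, and inspect every remaining Uba1 call regardless of zygosity or consequence. First come Uba1 missense changes or in-frame indels present in nearly all reads, then heterozygous ones, then splice or other changes. Conserved, probably buried residues and EMS-type G:C to A:T transitions break ties. A null would be evidence about the second allele, but wouldn't earn a construct. If the call is heterozygous or nothing appears, I would sequence the clone's Uba1 cDNA. Other essential genes passing the original filter stay in reserve.

I am fairly confident of the gene, so my first order would be only full-length wild-type hamster Uba1 and its top-ranked mutant version, tested against empty vector at 39.5 °C. I would keep expression modest, since an excess of partly active mutant enzyme could also rescue.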